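A cell biologist would take it for granted that wells given no compound hold resting cells. Yet I read that medium containing human platelet lysate can switch on interferon signalling in glioblastoma cells, through an unknown ingredient. A compound that triggers the same pathway then probably looks weaker than it is.

Immunologists meet something similar when counting spleen cells that respond to a vaccine peptide. A commercial serum-free medium can set off one group's cells with no peptide added, possibly through cross-reaction with an ingredient. In both cases, the surroundings have been stimulating the control.

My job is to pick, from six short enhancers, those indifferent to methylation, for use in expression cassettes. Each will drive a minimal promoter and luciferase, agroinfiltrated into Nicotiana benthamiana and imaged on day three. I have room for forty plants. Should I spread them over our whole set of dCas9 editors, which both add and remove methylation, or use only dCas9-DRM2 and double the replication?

The second option relies wholly on adding something that the host can make for itself. Where a control has already had its share, an extra dose changes little, however much the factor matters. My leaf corresponds to those media, and my unedited reporter to the supposedly resting wells. The leaf probably methylates some incoming elements, so I could label an enhancer indifferent when it depends on the mark. More replicates would only make me surer of the mistake.

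The cell biologists can change medium. To stay in the leaf, I have to take the mark off, because targeted demethylation can expose a dependence that a methyltransferase misses. The evidence is thin, and some enhancers may escape methylation, so I'll use the whole set.

Each enhancer gets dCas9-TET1, dead TET1 and dCas9 alone, plus active and dead DRM2. Editing seems to be local, so I'll run central and terminal guides separately, each against a scrambled guide in the same leaf. Any change specific to an active enzyme disqualifies a candidate. I'll believe a null only if bisulfite sequencing shows that methylation moved, and for enhancers that look saturated, I'll test added methylation in budding yeast, which has none of its own.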